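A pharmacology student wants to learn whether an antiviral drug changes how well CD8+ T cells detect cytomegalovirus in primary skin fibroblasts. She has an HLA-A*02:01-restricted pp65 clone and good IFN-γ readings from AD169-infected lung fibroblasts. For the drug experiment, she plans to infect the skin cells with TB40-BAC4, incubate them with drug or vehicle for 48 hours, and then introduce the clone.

Question 1. What might her vehicle wells show?

Answer. They may show only background, leaving no response for the drug to reduce. TB40-BAC4 lacks US2, US3 and US6 but retains US11, and IFN-γ pretreatment may not rescue recognition. Her earlier readings probably depended on AD169's exceptional pp65 delivery, so she cannot simply scale them down.

Question 2. How should she check before using the drug?

Answer. She should measure undiluted test supernatants, with uninfected, peptide-loaded and AD169-infected skin cells as controls, and calculate (infected − uninfected) / (peptide-loaded − uninfected). Choosing a donor who also carries HLA-C*07:02 lets her test the same targets with an IE-1 clone restricted by that allotype. If that clone and the peptide control work, a value near zero indicates poor pp65 presentation.

Question 3. Would that rule out this strain?

Answer. It would not. The loss rests on limited evidence, results vary between groups, and engineered T cells added at infection can respond. She should use one stock to try different timings, doses and effectors, changing each separately.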